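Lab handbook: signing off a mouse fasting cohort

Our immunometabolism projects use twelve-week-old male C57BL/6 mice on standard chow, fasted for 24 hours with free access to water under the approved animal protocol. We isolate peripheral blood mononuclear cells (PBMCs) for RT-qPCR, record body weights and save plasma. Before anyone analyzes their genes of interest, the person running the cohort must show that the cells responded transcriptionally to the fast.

1. Use Srebf1, Insig1 and Scd1 as positive controls, and expect each to fall. This choice matters most. These genes report the repression of SREBP-1 signaling as insulin drops. The PPARα targets used for human PBMCs can make a good mouse fast appear to have failed, because Cpt1a and Slc25a20 are not clearly induced and Plin2 decreases.

2. Collect the fed sample two hours after lights-on, and confirm that food was available overnight. A partly fasted baseline can conceal the decrease.

3. Collect the fasted sample from the same mice at the same hour about a week later. This controls for individual variation and time of day.

4. Pilot the assays before committing a full cohort. Support for the panel is narrow and other labs have had mixed results, so we must check directions and estimate effect sizes ourselves. Fed expression must be high enough for a fall to be measurable.

5. Calculate ΔCt = target Ct − mean reference Ct, then ΔΔCt = fasted ΔCt − fed ΔCt. The fold change, 2^(−ΔΔCt), should be under one. Assess the whole group, since mice that start low tend to fall less.

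6. Confirm the fast physiologically, so that a fasting problem can be distinguished from an assay problem. Look for reduced glucose and insulin, blood β-hydroxybutyrate around 1 mM and weight loss of roughly 13%.

7. Sign off when those changes accompany a falling panel, even with flat Cpt1a or reduced Plin2. If the physiology changes but the panel does not, investigate baseline feeding, detection limits and cell composition. Bulk RNA cannot distinguish regulation within cells from a changed mixture of cells.

8. Validate extra markers in mouse PBMCs first. Lpcat1, Vav3 and Inpp5a rise in fasted liver but not in these cells, and some human markers may be undetectable. Revalidate the panel for females or another strain, diet or fasting duration, because it may behave differently.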